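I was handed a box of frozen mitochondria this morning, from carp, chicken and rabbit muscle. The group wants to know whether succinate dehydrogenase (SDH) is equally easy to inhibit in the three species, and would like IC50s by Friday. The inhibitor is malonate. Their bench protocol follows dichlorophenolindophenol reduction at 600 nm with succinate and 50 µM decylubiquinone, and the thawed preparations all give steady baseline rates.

The natural first move is to titrate straight into the existing dye assay. Is there any reason I shouldn't?

That assay misleads when the inhibitor binds the quinone site, as carboxamide fungicides do. Added decylubiquinone then competes with it and raises the IC50, perhaps differently in each species. For such a compound I would omit quinone, follow succinate:cytochrome c reductase, and check complex III using glycerol-3-phosphate.

But I have malonate, which binds where succinate does. Decylubiquinone cannot displace it from there. Routing the readout through complex III would only add another enzyme to account for, so the bench protocol stays.

Succinate is the competitor here, so I will fix its concentration and preincubation time throughout. I will load similar uninhibited activities, add a series of neutralized malonate dilutions, and take initial slopes at 600 nm. After subtracting blanks, I will fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the uninhibited rate and h the slope. Each IC50 will go into Friday's table with the succinate concentration beside it.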